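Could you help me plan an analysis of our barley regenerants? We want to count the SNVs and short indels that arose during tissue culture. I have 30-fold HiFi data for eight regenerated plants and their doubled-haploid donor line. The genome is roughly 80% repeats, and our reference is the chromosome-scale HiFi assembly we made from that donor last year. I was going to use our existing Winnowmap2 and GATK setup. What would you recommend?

Use the setup you have. Align all nine samples, call them as diploids, apply your normal quality filters within callable regions, and remove anything also seen in the donor. Then inspect the reads behind the remaining candidates.

With a distant cultivar as reference, I would favor minimap2 and test simulated reads filtered by origin, since DNA missing from a reference yields confidently misplaced reads and spurious variants. Your reference is the donor itself, so it already represents the regenerants' sequence. That leaves no reason to add the simulation or switch aligners.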